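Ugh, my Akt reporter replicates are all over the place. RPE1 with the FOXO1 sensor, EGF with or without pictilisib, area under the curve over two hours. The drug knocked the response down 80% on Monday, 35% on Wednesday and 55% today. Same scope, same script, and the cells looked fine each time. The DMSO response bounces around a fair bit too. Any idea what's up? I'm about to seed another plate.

My best bet is that the cells are starting in different states, since your DMSO response moves too. RPE1 are strongly contact inhibited, and density, time since feeding and leftover serum all shift the response. For this plate, count cells from a subconfluent flask, aim for about 70% confluence at imaging, wash twice and starve for a fixed time, say four hours.

Next I'd suspect the EGF, which loses potency with repeated thawing and sticks to plastic when dilute. Use a fresh aliquot in 0.1% BSA. Then there's drug delivery: dilute pictilisib fresh, pretreat for a consistent 60 minutes and include it in the prewarmed EGF mix so the addition doesn't dilute it.

Before seeding, overlay the raw traces from all three days. Different baselines point to cell state, while matching baselines with different DMSO peaks suggest EGF. If the drug traces agree, your percentage is just following a noisy denominator. Pictilisib can also shift the baseline, so check what your script subtracts.

On the new plate, run old and fresh EGF in triplicate, plus medium alone, 100 ng/mL IGF-1 as a ceiling and 5 µM pictilisib as a floor, and scale your AUC to that range. If IGF-1 stays steady while EGF wanders, a shorter window may help, since EGF responses are often transient. Other kinases may drive some first-hour export, though that's uncertain in RPE1, so check that 1 µM MK-2206 blocks the early rise before integrating just the first 30 to 45 minutes.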